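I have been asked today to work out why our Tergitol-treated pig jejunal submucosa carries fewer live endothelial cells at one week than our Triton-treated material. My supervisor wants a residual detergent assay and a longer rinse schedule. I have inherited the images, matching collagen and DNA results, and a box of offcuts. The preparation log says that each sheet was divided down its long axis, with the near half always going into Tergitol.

Before I explain a detergent effect, I need to know that there is one. Near half and Tergitol are the same group in these records. This tissue has adjacent smooth and wrinkled bands, and that cut could have separated them. Wrinkled tissue can cost something like forty points of viability, which could make the better detergent look worse. Matching collagen and DNA would not reveal it. I therefore have no ranking yet, and I could spend weeks rinsing to no purpose.

I will look at the offcuts first and note which texture went into which bath. Then I need fresh gut from several pigs. I will strip the serosa, photograph the bands, separate them and draw lots so that each band supplies both detergents.

On day 7, each pig will give me two Tergitol-minus-Triton differences, one per band. I will average each across pigs, with confidence intervals, and keep them apart unless they agree. Since the band effect rests on little evidence, I will also compare bands within each bath.

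The residue assay becomes worthwhile if Tergitol still trails on matching tissue.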